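## Pooled trials can mislead about errors

In trained mice making two-choice visual decisions, a regression over all trials shows animals repeating their errors, about as strongly seven trials back as one. Repetition also grows over consecutive errors. When trials are split by inferred engagement, mice repeat the previous error in disengaged trials but tend to switch in engaged ones.

The likely reason is that disengaged mice ignore the stimulus and keep choosing one side. Side biases that vary between sessions may add to the repetition, and the split itself could create some switching by removing repetitive runs.

Your best bet is to treat flat, positive error weights as side bias rather than a response to errors, and to estimate engagement trial by trial. Session intercepts can absorb session-wide biases, but not episodes within a session.

## Fit and check

Within sessions, code win_k as the choice k trials back (right +1, left −1) if rewarded, and zero otherwise. Code err_k likewise for errors. Fit each animal with seven lags:

logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k).

Negative b_k means switching after errors.

Anyone interpreting error weights should look for positive weights that stay flat across lags, and for repetition that rises over consecutive errors. If either appears, split the trials.

## Split by state

A GLM-HMM, a hidden Markov model with a logistic choice model in each state, is a workable way to split, though it is not shown to be more accurate than simpler corrections.

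Use stimulus and bias inputs with multiple initialisations. Start with two states, comparing one to four on held-out sessions. Identify engaged states by steep psychometric curves, never by their error weights. Try a posterior threshold of 0.8 and check nearby values.

Refit the regression in each state, sorting both current and past trials by state and keeping lags from the original sequence. Expect limited precision, because engaged errors make up only about a seventh of all trials.

Simulate state-switching animals without history effects and run the whole procedure on them. This shows how much switching the analysis creates by itself.

## How far it holds

Pooled repetition occurs in head-fixed male C57BL/6J mice turning a wheel, with random, repeating or alternating stimulus sequences, even after poor sessions are excluded. The reversal is known for random sequences, fitted without session intercepts. Check before relying on it with session intercepts, other sequences, females, other tasks or other species. Pooling remains reasonable when bias and engagement are stable.

By default, split trials by engagement before interpreting error weights, and report state-specific weights beside the pooled ones. Claim engaged switching only when it exceeds your simulations.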